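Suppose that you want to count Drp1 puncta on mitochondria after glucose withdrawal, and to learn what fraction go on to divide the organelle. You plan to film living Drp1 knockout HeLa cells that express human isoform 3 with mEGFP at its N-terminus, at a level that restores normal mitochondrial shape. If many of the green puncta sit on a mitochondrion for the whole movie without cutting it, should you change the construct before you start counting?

Keep the construct. Puncta that don't divide a mitochondrion during a short movie are normal in cells.

Labels do cause trouble when purified human isoform 3 acts on cardiolipin membranes without adaptors. There, GFP at either end impairs the protein, and Alexa 488 maleimide on native cysteines essentially abolishes lipid-stimulated GTPase activity. Results vary between labs, so anyone doing that work must test each probe alone for binding and stimulation.

Your fusion, however, is working in living cells, where it rescues the knockout. N-terminal fusions are useful for exactly this purpose, and a liposome assay would not decide whether yours reports fission sites in a cell. Follow the usual procedure.

1. Mark the mitochondria in a second color, for example with a red protein targeted to the matrix.
2. Choose cells with modest Drp1 expression and networks resembling those of the parental line. Use the same brightness range in every condition.
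3. Change one set of dishes into glucose-free medium and another into fresh complete medium, so that both receive the same handling.
4. Film both channels at 37 °C, taking a frame every few seconds for a fixed period. Keep the illumination low, since light damage can itself fragment mitochondria.
5. Detect puncta with one threshold throughout, track them, and divide their number by mitochondrial length.
6. Score a fission when the mitochondrion separates at a punctum and the ends stay apart in later frames.
7. For each cell, divide the number of puncta that ended in fission by the number tracked. Compare conditions across independent cultures, and report the movie length, because the fraction depends on it.

Leave the idle puncta in the denominator, and go ahead with the N-terminal fusion.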